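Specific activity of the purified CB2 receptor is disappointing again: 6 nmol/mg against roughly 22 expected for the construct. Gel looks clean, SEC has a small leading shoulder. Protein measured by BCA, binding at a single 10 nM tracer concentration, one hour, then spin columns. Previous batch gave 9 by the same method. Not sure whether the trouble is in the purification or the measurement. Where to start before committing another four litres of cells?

Start with the measurement, using the prep you have. Run a saturation to about 100 nM, keeping bound tracer below 10%, and compare one and three hours. Detergent often weakens cannabinoid affinity, and a Kd near 25 nM would explain your entire shortfall. Count the actual incubation mix, since these tracers stick to plastic.

Next, check receptor recovery through the spin columns by blot, and compare BCA with A280 against matched buffer, as reducing agents and lipids can inflate it.

If the corrected Bmax stays low, suspect inactive receptor, which looks just as clean on a gel. The small shoulder alone can't account for the gap. Assay retained fractions to locate the loss, then try a small, fast, cold prep with cholesteryl hemisuccinate and a stabilizing ligand throughout, removing the ligand before assay.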